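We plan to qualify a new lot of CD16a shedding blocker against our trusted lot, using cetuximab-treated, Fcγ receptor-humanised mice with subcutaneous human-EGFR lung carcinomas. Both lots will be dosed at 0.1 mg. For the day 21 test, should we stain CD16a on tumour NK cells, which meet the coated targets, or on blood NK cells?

Your test reads one flux from an accumulated amount, which misleads if other flows shift. In uridine uptake assays, for instance, an inhibitor meant to lower background can raise it, possibly by trapping the cells' own uridine.

Your amount is surface CD16a, also governed by synthesis and internalisation. Probably through such routes, an effective combination can lower it on tumour NK cells and macrophages, so a sound lot could be rejected.

Use blood NK cells, where the blocker prevents cetuximab's lowering of CD16a. Run isotype, cetuximab alone and cetuximab with each lot, using 7–10 mice per group and a non-competing staining clone. Set limits from a pilot with the trusted lot, and pass the new one only if cetuximab causes a loss and the rescue meets those limits.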